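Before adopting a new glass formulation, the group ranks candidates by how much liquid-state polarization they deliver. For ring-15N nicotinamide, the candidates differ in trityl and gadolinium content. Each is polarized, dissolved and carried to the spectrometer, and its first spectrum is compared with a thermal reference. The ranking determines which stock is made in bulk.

1. Dissolve every candidate in ordinary water with enough NaOH to finish at pH 12–13. Neutral transfer erases the signal at low field, leaving only noise to rank.
2. Match the final pH across runs, because lifetime keeps increasing well above the pKa of 3.35.
3. Omit protective additives and the transfer magnet, which are unnecessary at this pH.
4. Avoid D2O, since it leaves neutral losses unsolved and may depress alkaline T1 and polarization.
5. Before ranking, verify the benefit on one formulation at neutral and high pH, as findings vary among laboratories.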